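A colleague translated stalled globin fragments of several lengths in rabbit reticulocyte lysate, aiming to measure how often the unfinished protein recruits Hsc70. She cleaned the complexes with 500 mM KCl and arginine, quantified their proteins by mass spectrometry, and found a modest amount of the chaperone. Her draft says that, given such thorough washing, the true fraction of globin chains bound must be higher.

Withhold that claim until Hsc70 has been located. Such washes can dislodge the 40S from human ribosomes, apparently offering the chaperone new ribosomal sites. The evidence is narrow, so test it in rabbit material.

Compare mean small-subunit and large-subunit abundances, plot Hsc70 per large subunit against fragment length, and map crosslinks with all ribosomal proteins included in the search. Verify that globin itself yields crosslinks. If the 40S is depleted, occupancy is steady and Hsc70 links only to the ribosome, report probable background. Length-dependent occupancy with direct globin links would support recruitment.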